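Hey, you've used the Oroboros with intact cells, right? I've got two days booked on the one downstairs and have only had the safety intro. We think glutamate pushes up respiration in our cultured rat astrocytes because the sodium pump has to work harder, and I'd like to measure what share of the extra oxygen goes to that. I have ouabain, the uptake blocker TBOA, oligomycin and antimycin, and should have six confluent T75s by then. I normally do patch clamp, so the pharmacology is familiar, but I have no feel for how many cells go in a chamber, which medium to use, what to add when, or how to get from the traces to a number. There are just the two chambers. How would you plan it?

I'd compare the glutamate response with and without ouabain, running both chambers from one suspension.

Start with about 2 million cells per 2 mL chamber at 37 °C, adjusting to get roughly 20 to 50 pmol/s/mL. Budget one flask per pair, freshly trypsinized. Your HEPES recording solution with glucose and 1 mM pyruvate will do. Air calibrate each morning and ask the owner for zero and background corrections.

- Record a stable baseline for 10 to 15 minutes.
- Add vehicle or 1 mM ouabain, since rat alpha1 is resistant, and wait 10 minutes.
- Give both chambers 200 µM glutamate and record for 10 minutes.
- Add oligomycin at about 1 µM, then antimycin at 2.5 µM, letting each plateau.

In DatLab, average oxygen flux per million cells over steady stretches, avoiding injection spikes. Subtract each chamber's rate just before glutamate from its rate afterwards. The pump's share is one minus the ratio of the ouabain rise to the vehicle rise. Treat that as an upper estimate, because ouabain also runs down the gradient driving uptake. Ouabain should lower the resting rate. If it raises it, measure both rises from the initial baseline instead, or an unchanged glutamate plateau will look like inhibition.

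Use the first flask to check density and response, three for ouabain, swapping chambers each time, and two for 100 to 200 µM TBOA to test dependence on uptake. If suspended cells won't respond, try adherent ones in a Seahorse.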